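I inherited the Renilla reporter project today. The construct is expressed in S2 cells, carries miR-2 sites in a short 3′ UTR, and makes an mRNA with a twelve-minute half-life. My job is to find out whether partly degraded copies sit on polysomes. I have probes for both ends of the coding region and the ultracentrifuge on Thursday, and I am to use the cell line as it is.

If I simply freeze ribosomes, fresh transcripts will dominate the blot. I need the existing ones to start decaying without replacements. So I will give actinomycin D at 5 µg/mL for twelve minutes, one half-life, then add emetine at 100 µg/mL and harvest ten minutes afterward. About half the intact RNA will be gone when emetine goes in, a fair price for a larger share of fragments without any nuclease knockdown. The interval is only a starting guess, so I will check it against six minutes and against emetine alone.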